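Magnetic resonance spectroscopy is meant to identify chemicals in living tissue from where they resonate. In the brain, one peak is routinely assigned to myo-inositol. In mouse lumbar spinal cord, abundant glycine resonates at almost the same spot and probably supplies most of that signal, so the customary label overstates myo-inositol.

Now consider purifying an antibody fragment from bovine plasma. The final column sorts by size and can deliver a handsome, symmetrical peak. Inside it, however, sit bovine antibody light chains of nearly the same size, which a high-resolution gel reveals.

In both cases, one coordinate holds two substances, and the expected one gets all the credit.

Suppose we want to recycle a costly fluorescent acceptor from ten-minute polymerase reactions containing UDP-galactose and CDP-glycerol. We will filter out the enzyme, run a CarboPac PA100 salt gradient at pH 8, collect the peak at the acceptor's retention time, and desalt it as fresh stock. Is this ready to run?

Here retention time stands in for resonance or size, and the acceptor is the expected occupant. Our glycine, or light chain, is the briefly extended acceptor. You couldn't guess this from charge, but on this column galactose moves a short chain earlier while glycerol-phosphate moves it later. Five or more repeats can leave it almost where it began. We would bottle a mixture and call it pure.

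So add a gel before pooling. Mix a sample of each fraction with an equal volume of 2 M sucrose and run it on 25% polyacrylamide beside unused acceptor. Include known short products, since one repeat may not resolve. Image the fluorescence, stain with Alcian blue and silver, and reject fractions containing extended chains.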